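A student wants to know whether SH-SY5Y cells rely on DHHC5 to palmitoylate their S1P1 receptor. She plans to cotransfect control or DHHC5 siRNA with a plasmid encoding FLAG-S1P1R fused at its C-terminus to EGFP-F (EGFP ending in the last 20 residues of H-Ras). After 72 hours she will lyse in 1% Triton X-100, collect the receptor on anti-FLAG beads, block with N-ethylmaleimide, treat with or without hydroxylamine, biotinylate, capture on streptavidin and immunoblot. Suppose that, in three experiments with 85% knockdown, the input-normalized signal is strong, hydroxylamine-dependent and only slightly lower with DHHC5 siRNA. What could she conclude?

Acyl-biotin exchange reports thioester-linked acyl groups anywhere on the captured polypeptide, so the first question is which parts of this fusion carry them. The receptor has palmitoylated cysteines in its C-terminal tail, but the last 20 residues of H-Ras bring two more, Cys181 and Cys184, along with the farnesylated CAAX cysteine. The farnesyl thioether resists hydroxylamine, whereas the two palmitates are cleaved just like those on the receptor.

The H-Ras sequence remains at the extreme C-terminus, where it can be farnesylated and then palmitoylated, chiefly by DHHC9 with GCP16. It should therefore give a hydroxylamine-dependent signal that largely survives DHHC5 knockdown. Moreover, one biotin is enough to capture a molecule on streptavidin. The fusion could lose every palmitate from its receptor portion and still be recovered almost normally through its tag.

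A strong, slightly reduced signal is thus expected whether or not the receptor depends on DHHC5. Efficient knockdown, input normalization and three repeats cannot separate those possibilities.

She could conclude only that the fusion is S-acylated and mostly remains so after DHHC5 depletion, which leaves her question about S1P1R unanswered. She should repeat the experiment with FLAG-S1P1R lacking the H-Ras tail, including a mutant without the receptor's tail cysteines to confirm where the signal comes from.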